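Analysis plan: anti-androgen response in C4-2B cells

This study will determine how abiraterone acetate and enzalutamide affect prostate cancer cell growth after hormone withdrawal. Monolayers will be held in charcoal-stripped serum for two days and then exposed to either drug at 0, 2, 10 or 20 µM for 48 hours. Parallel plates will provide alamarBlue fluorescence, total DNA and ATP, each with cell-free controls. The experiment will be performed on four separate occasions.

DNA will be the primary growth endpoint. We anticipate fluorescence increasing with dose despite stable or slightly reduced DNA and ATP, because both drugs can raise dye reduction per cell. Clean cell-free controls will not exclude this artefact.

Blank-subtracted values will be normalised to stripped-serum vehicle. For each drug and dose, we will compute R = relative fluorescence / relative DNA, estimating the bias locally because prior evidence is limited. Values consistently above one will be reported as elevated reducing activity per unit DNA. Any claim of proliferation will require increased DNA.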